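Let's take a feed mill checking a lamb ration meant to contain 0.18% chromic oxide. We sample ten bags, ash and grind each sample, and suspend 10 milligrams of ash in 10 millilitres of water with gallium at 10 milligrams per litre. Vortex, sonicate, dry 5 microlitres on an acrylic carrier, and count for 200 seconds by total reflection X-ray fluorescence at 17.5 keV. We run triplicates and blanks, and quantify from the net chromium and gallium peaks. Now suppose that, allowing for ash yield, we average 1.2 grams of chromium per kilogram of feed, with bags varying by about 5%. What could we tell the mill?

We could tell the mill that the ration is on target and evenly mixed. Chromic oxide is 68.4% chromium by mass, so the intended 1.8 grams of oxide per kilogram corresponds to 1.23 grams of chromium. Our 1.2 grams converts to about 0.175% oxide, or 97% of the target, a difference within the ordinary uncertainty of the method. The feed's own chromium, typically a few milligrams per kilogram at most, contributes almost nothing.

We might wonder whether using acrylic carriers in place of quartz has shifted the figure, since acrylic can scatter more and a droplet may dry differently on it. To matter, it would have to obscure the peaks or change the ratio of chromium to gallium. If the feed leaves roughly 8% ash, our suspension contains about 15 milligrams of chromium per litre, and each spot carries about 75 nanograms of chromium beside 50 of gallium. Both are far above detection limits, which are well below a nanogram, and because we use net peaks, extra background adds only a little noise. The two elements dry in the same spot, so changes in its size or position largely cancel in the ratio, and 5 micrograms of ground ash is too little to absorb much of either signal. Our blanks would reveal any chromium from the carriers themselves. Acrylic is entirely adequate at these levels.

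The 5% variation among bags includes our own sampling and measurement scatter, so the true variation is probably a little smaller. It is comfortably inside the 10% or so commonly accepted for a well-mixed feed.

We would report 1.2 grams of chromium per kilogram, equivalent to about 0.18% chromic oxide, with good agreement among the ten bags and no reason to adjust the inclusion rate or the mixing.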